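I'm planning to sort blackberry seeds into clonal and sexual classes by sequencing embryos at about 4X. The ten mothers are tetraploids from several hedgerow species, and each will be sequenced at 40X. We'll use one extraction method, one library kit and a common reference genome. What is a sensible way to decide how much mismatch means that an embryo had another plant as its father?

**Best answer:** Be careful about seeking one number for several genetic backgrounds. A boundary drawn around ordinary positives can exclude an unusual group almost entirely, because all its members fall short for the same reason. Spacecraft measurements of ice grains offer an example. When recording misses the sodium peak, most salty grains are still recognised by other peaks, but phosphate-rich ones probably slip out of the count.

Your missing group would be clones of a mother with unusually high background mismatch. They would be assigned fathers, and her species would seem more sexual than it is.

Some apple genotypes behave this way, for no known reason, differing from their own DNA even when ploidy, coverage and kit are held constant. I can't say that blackberries do, so measure it by treating each mother as though she were an embryo. Make one to three separate 4X libraries from her DNA in the embryos' batch. Subsampled 40X reads won't capture library variation. Score homozygous and heterozygous sites separately, with at least 50 of each, and compare mothers. Pool those that agree, fit low scorers separately, and infer foreign alleles only where an embryo's homozygous match falls below the baseline appropriate to its mother.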